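Dear student,

Gene disruption in malaria parasites is meant to reveal which genes they need: if no mutant grows, the gene looks essential. But the technique sometimes fails on dispensable genes too. Where most genes are dispensable, these failures can outnumber true requirements. Whenever not finding something counts as a result, every mundane way of missing it counts as well.

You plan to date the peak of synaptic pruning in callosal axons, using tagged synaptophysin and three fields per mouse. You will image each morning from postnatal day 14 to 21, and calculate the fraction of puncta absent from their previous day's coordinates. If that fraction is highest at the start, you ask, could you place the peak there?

Your measure also rests on an absence, and so collects absences of every origin. The empty position is your empty culture dish, and a punctum that has slid along its axon is the dispensable gene labelled essential. You would overestimate elimination, probably most in the youngest mice, where puncta travel farthest. An early peak could therefore appear without any peak in pruning.

At these ages puncta of all sizes relocate, divide and fuse in minutes, so keeping only big ones won't rescue overnight matching. Count puncta in the same volume each morning with fixed settings, plot each field, and call any decline a net loss. Save individual tracking for movies at each age, with one stack every 30 seconds for up to half an hour.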